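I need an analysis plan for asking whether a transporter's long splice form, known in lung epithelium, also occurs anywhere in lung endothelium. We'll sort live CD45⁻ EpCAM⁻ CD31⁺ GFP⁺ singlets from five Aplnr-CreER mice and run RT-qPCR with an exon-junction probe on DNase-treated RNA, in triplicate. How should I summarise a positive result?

Genomic DNA is the obvious worry, but the DNase and junction probe cover that.

I'm also pooling cells chosen by one driver, so a signal could come from a minority that shares the label. Aplnr-CreER reaches some arteries and veins as well as gCap cells, and their transcripts can be mistaken for capillary ones.

For that to mislead me, my conclusion would have to name a vessel type. It names only endothelium, and a positive from venous or arterial endothelium answers it equally well.

I'll use the ordinary gate, with no added stains. I'll average the triplicates, plot one value per mouse, and report in how many of the five the long form is detected in gCap-enriched Aplnr-lineage endothelium.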